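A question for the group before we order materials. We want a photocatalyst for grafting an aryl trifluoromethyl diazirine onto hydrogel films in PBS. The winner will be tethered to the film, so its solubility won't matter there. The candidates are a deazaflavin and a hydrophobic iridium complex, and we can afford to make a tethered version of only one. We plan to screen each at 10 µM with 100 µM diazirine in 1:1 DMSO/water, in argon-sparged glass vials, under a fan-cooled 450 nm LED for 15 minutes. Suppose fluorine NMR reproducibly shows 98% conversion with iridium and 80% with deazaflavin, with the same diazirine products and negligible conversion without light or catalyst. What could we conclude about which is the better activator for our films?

Conversions of 98% and 80% look close, but the first is nearly at the ceiling. If the kinetics are first order, they imply rate constants differing about 2.4-fold. A single endpoint can't tell me whether that reflects faster activation or slower catalyst bleaching.

The difference itself seems real. The dark and catalyst-free controls make heating and direct photolysis unlikely, and matching products argue against one catalyst simply destroying the diazirine by another route. Unequal absorption at 450 nm could contribute, but that is a legitimate advantage if the films will see the same lamp.

Next I wonder about the argon, since the films may be handled in air. Oxygen would compete with dilute diazirine for either triplet. Removing it usually flatters the longer-lived one, probably the deazaflavin, so I doubt sparging created iridium's lead.

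The solvent is harder to dismiss. Tethering removes the need to dissolve the catalyst, but its excited state will still sit in a gel that is mostly water. A deazaflavin has hydrogen-bonding carbonyls, and its absorption, triplet yield and lifetime can all change with its surroundings. Half DMSO could therefore handicap it in a way that disappears in PBS. Iridium's charge-transfer state also responds to solvent, with no reason to shift by the same amount. A gap of two- or threefold is small enough for those changes to reverse it, and there is only one synthesis to spend.

I would conclude that iridium converts more diazirine in deoxygenated DMSO/water, and that the better film activator remains undetermined. Before ordering, I would run the comparison in PBS with minimal DMSO, under the films' intended atmosphere, and tether whichever catalyst gives the higher initial rate. My one precaution would be to use matched concentrations low enough that the iridium demonstrably stays dissolved, so that precipitation doesn't decide the contest. I am confident that the proposed screen cannot settle the choice, although a reversal in PBS is only a plausible risk.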